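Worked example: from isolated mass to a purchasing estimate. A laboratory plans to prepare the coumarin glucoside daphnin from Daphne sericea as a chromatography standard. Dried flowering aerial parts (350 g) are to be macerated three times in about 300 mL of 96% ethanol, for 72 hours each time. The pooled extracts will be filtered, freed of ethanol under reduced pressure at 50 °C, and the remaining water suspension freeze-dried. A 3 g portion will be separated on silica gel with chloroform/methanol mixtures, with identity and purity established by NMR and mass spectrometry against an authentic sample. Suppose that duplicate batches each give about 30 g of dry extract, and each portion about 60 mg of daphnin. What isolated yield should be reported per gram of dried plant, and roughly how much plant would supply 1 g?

The isolated yield is about 1.7 mg of daphnin per gram of dried plant (0.17%), so roughly 600 g of plant would supply 1 g.

Each 3 g portion gives 60 mg, which is 2% of the extract. Only a tenth of the 30 g of extract was separated, so the whole batch corresponds to 600 mg. Dividing by 350 g gives 1.7 mg/g, and 1,000 mg divided by that yield is about 580 g.

Could the glucoside hydrolyse during warm concentration? Appreciable cleavage would need strong acid or alkali, usually with more heat. No acid or base is added here, and such plant extracts are typically only mildly acidic, roughly pH 4–6, so a few hours at 50 °C should cost very little. Any such loss is already included in an isolated yield, and NMR and mass spectrometry confirm that the material weighed is intact daphnin.

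Buying about 700 g of comparable material leaves a sensible margin, and would mean separating 50–60 g of extract.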